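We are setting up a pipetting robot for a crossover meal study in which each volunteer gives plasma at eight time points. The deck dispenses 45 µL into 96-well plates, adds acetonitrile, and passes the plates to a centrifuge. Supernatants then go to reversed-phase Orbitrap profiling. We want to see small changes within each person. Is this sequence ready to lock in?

Each peak comes from whatever stays dissolved when the proteins precipitate, so protein-bound metabolites may be lost, in plates just as in tubes. Program one earlier step: mix 5 µL of 10% formic acid into each 45 µL sample, giving 1%, then add 200 µL of cold acetonitrile. Keep acid contact brief and equal across wells. This tends to strengthen both polarities and improve repeatability chiefly in positive mode, possibly by releasing bound compounds. Less acid underperforms, and dosing the final plate restores nothing. Evidence is thin, so confirm with pooled replicates prepared both ways.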